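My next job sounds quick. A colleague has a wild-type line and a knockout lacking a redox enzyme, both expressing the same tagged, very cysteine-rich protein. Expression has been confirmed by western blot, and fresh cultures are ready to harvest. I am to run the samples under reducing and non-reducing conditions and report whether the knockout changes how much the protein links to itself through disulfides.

What would identical lanes mean? Possibly nothing, because a subunit tethered once and a subunit tethered five times both run as oligomer, and both become monomer when every bond is cut. I want to catch them partway apart.

So each lysate, made reductant-free with 100 mM N-ethylmaleimide against oxidation during handling, gets split five ways into SDS buffer containing 0, 1, 4, 10 or 30% final β-mercaptoethanol. That range is guesswork, but it has to extend well beyond ordinary reducing buffer, which may leave this protein partly assembled. Protein concentration, incubation time and heating must be identical.

After running the lines in adjacent lanes at every dose and transferring from the wells down, I'll divide oligomer signal by the sum of monomer, dimer and oligomer. Whichever dose gives wild type a clear mixture, even zero, becomes my fixed condition for independent repeats.

I'll trust a difference only if oligomer declines with dose and the same line stays higher across informative doses. Even then, surviving reductant won't tell me how much was oligomeric in the cell.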